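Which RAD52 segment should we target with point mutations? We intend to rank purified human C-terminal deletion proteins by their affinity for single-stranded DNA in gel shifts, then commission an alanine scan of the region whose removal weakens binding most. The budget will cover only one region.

Check ring form before trusting the ranking. RAD52 can assemble into open and closed rings that SDS-PAGE cannot distinguish. In untagged bacterial preparations, C-terminal deletions can favor closed rings, which can bind some tenfold more weakly, so your worst binder might simply contain the most.

Outcomes vary among labs, and some preparations appear entirely closed. Resolve every protein, including wild type, by high-resolution cation exchange, and assign the peaks by electron microscopy. Run the gel shifts on matching forms, ideally open, and spend the budget on a region whose deletion still weakens binding.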